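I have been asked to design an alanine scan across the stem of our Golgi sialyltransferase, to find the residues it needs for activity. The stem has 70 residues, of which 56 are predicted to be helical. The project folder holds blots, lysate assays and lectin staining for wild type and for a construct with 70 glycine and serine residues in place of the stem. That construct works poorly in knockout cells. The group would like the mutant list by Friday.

The scan assumes that activity needs particular stem residues, and our only evidence is one replacement. Did it really keep the length constant? A helix spans about 1.5 Å per residue and an extended chain about 3.5 Å, so equal counts give different geometry. Linkers can be too long as well as too short. If one about half this size works, I would be scanning for a requirement that does not exist.

First I will estimate an intermediate count as (1.5 × helical residues ÷ 3.5) + nonhelical residues, which gives 24 + 14 = 38. That agrees with the rough guide of 50–60% of the native count. The formula is unvalidated and matches only maximum reach, so I will order linkers of 5 and 38 residues to run beside the existing 70.

Next I will express all three alongside wild type in knockout cells, measuring cellular product and lysate activity divided by enzyme abundance. Abundance must include cleaved forms likely to retain the whole catalytic domain, or I could inflate specific activity. I will also stain for endoplasmic reticulum and Golgi markers, since retention would suggest a folding or trafficking problem that another length might fix.

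The best linker decides the matter. One full rescue means that activity does not need the native sequence under these conditions, although rescue could be weaker at endogenous expression. If none rescues, I will try lengths around the best one, then cross-check with single-helix deletions and a soluble stemless enzyme.

Even an active replacement could be unstable or assemble poorly. I will test those functions separately, with a cycloheximide chase and co-immunoprecipitation of differently tagged copies.

On Friday I will propose the two new constructs and recommend holding the scan until we have tested them.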